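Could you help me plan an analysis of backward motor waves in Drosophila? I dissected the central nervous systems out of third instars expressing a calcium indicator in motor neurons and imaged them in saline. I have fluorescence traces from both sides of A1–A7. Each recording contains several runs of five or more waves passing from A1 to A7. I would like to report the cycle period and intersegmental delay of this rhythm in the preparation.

You can analyze the recordings you have. A shortage of backward cycles arises in intact larvae on agarose, which seldom make more than two in succession. There, a single filament of dental floss left tied around the thorax supplies sustained bouts. Your isolated preparations already produce long backward runs, so there is nothing to induce.

1. Select runs in which the left and right sides are active together, and average the two sides of each segment.
2. Remove slow baseline drift, then find the dominant frequency f of the A7 trace within each run. The period is 1/f.
3. Calculate each segment's multitaper coherence with A7 at f, and confirm that it is significant.
4. Unwrap the phases and convert them using delay = phase in degrees / (360f).
5. Fit delay against segment number. The magnitude of the slope is your intersegmental delay.

Average within each preparation before combining them. Describe the result as fictive backward locomotion, and also give the delay as a fraction of the cycle, since an isolated nervous system need not run at the speed of a crawling animal.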